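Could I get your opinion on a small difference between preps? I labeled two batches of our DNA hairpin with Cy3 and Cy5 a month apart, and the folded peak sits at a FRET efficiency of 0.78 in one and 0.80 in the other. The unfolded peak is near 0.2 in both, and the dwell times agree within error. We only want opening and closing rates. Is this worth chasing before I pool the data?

No, I wouldn't chase it. A shift of 0.02 is within normal variation for measurements made a month apart, and a small change in alignment, background subtraction or the relative detection efficiency of the two channels could easily produce it. Your rates depend on telling the folded state from the unfolded one, and those are about 0.6 apart in both batches. The matching dwell times are the comparison that matters.

I would assign states separately for each batch, using the same hidden Markov procedure or threshold rule, and then pool the dwell times. That keeps the small offset out of the analysis altogether, although a common threshold near 0.5 should also work well. Use the same trace selection criteria for both, and leave out the first and last dwell of each trace, since the start of recording and photobleaching cut them short. If your traces contain only a few transitions each, use a likelihood fit that includes those incomplete dwells, because discarding them favors short events.

The opening rate comes from the folded dwells and the closing rate from the unfolded dwells. Fit them by maximum likelihood or from the survival curves so that bin width doesn't affect the answer, and get uncertainties by bootstrapping over molecules. Take care that Cy5 blinks, which fall to the donor-only level, aren't counted as openings, as they can be mistaken for your 0.2 state.

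Keep the batch label on each trace and report the two sets of rates alongside the pooled values. Agreement between independent preparations strengthens the result. I would only revisit this if a later batch showed different rates or an extra population, and then I'd check temperature and salt concentration first. These two are fine to pool.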